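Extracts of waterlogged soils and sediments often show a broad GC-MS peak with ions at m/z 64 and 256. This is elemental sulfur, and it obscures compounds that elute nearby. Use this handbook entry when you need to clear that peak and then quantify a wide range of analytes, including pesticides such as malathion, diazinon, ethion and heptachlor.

1. Select 10–40 mesh copper granules. Rejecting all copper is unnecessary, because the severe pesticide losses are associated with fine powder.
2. Activate with concentrated hydrochloric acid to strip oxide. Wash three times each with ultrapure water, methanol and then dichloromethane to remove acid and moisture.
3. Add half-teaspoons until fresh metal stays bright, indicating an excess. Refrigerate overnight, topping up if it darkens.
4. Plan on roughly 85–90% recovery from solvent. Tetrabutylammonium sulfite offers no overall gain in gentleness.
5. Test a spiked extract, because recovery from real matrices remains unproven.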